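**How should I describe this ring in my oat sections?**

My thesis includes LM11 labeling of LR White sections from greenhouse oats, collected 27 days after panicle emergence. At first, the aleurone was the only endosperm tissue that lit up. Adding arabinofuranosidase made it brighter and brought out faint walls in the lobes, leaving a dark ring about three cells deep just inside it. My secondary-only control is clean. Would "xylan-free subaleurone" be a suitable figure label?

That label would probably deny xylan to walls that contain it. LM11 needs an accessible backbone, and arabinofuranosidase only partly exposes it in differentiated oat. The layers you describe can stay blank after digestion yet label strongly after NaOH, probably because alkali removes acetyl groups. A brighter aleurone says nothing about access in its neighbors, and your control cannot detect missed xylan.

Cut adjacent sections, swell them in 2 M urea for 30 minutes, and rinse thoroughly in PBS. Give one set NaOH, another arabinofuranosidase and a third buffer. Start with 0.1 M NaOH for 30–60 minutes at room temperature, then find the mildest conditions at which signal plateaus and sections stay intact and attached. Wash until neutral, block for 30 minutes in 1% BSA in PBS, and apply LM11 for at least an hour at room temperature and overnight at 4 °C.

Photograph the ring at identical settings and base your figure on the NaOH set. Describe acetylation as a likely explanation only, since alkali also cleaves ferulate esters and loosens walls.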